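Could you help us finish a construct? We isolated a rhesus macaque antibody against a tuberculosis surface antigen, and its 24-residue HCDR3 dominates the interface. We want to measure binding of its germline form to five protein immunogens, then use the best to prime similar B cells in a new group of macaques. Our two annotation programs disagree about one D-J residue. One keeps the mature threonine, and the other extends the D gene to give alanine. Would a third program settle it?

Another program would still estimate what happened in the original animal. Your new macaques will generate their own junctions, and their usual residue may be neither threonine nor alanine. I would let their population decide.

First, obtain deep heavy-chain repertoires from several unexposed macaques, ideally from the same colony. Revert the clearly templated D and J residues using macaque genes.

Next, search for the stretch from the D motif to the J-encoded end of HCDR3. Anchor that end, hold the spacing, and make the disputed site a wildcard. Accept germline or mature residues at mutated D positions and anything at the V-D junction. Try 24-residue loops first, adding other lengths if necessary.

Finally, tally every amino acid at the wildcard, counting a clonotype once per animal. Build the most frequent even if binding suffers, since an overly favorable construct could pass an inadequate immunogen.

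This extends thin evidence from human sequences, so check that the winner recurs across animals and survives removing any one. Test your best immunogen against several natural macaque junctions too.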